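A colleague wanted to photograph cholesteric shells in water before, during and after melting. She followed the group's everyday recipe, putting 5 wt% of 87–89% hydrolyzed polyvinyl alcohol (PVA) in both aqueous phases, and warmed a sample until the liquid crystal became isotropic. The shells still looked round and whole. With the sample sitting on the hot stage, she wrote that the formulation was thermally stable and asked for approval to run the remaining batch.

Approval should wait, because the dangerous step is still ahead. With this grade, shells that tolerate heating can rupture within seconds of turning cholesteric again. Any program that includes that return calls for at least 98% hydrolyzed PVA on both sides, still at 5 wt%. Longer chains alone will not help. She should expect the replacement to show little or no anchoring change near clearing. Support for this advice is qualitative and limited to related mixtures, so she should film a small sample through cooling and count survivors before proceeding.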